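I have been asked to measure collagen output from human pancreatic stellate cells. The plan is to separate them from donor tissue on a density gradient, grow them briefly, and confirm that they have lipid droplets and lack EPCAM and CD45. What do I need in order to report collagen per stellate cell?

My denominator assumes that every cell is stellate. In young female mice, day-5 gradient cultures contain mesothelial cells that those checks miss. Whether human preparations do is unsettled, so I should regard our purity as unknown.

I cannot borrow the mouse SCA1 sort, because SCA1 has no direct human equivalent. Instead, I'll stain an assay-day slide for human mesothelial and fibroblast markers, include a mesothelial positive control, and count both against all nuclei. I'll report collagen per cultured cell with those fractions, reserving "per stellate cell" for preparations with negligible mesothelium.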